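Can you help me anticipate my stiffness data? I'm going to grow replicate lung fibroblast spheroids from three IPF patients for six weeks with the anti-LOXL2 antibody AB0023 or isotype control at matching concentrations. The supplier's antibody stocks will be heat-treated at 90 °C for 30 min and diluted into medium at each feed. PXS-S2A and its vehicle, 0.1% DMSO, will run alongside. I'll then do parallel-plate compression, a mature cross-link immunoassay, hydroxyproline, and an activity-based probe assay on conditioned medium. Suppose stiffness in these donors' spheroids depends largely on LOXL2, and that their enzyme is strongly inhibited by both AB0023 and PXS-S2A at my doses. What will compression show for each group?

The step that decides your result is heating the antibody stocks. Heat treatment suits things like heat-stable small molecules, or serum at 56 °C, where complement is lost but IgG survives. AB0023 is a conventional mouse IgG, and it inhibits LOXL2 only while its binding sites remain folded. IgG domains generally unfold at roughly 60 to 80 °C, so 30 minutes at 90 °C should denature and aggregate nearly all of it. Diluting it into medium will not restore it.

Could enough survive to matter? Your dose would need to be in enormous excess for a trace of intact antibody to keep inhibiting, which is unlikely. Each feed supplies the same damaged material, so six weeks of dosing won't compensate. The isotype control will be denatured too, and will probably look unremarkable. The danger is that you would read the result as AB0023 failing to work in IPF tissue, despite the enzyme being sensitive to it.

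As written, I expect the AB0023 spheroids to be about as stiff as the isotype spheroids, with both close to the DMSO group. PXS-S2A is not heated, so it should give clearly softer spheroids than its vehicle across the three donors. Mature cross-links should fall only with PXS-S2A, while hydroxyproline should change little, since LOXL2 mainly affects cross-linking rather than collagen production. The probe assay should likewise show reduced active LOXL2 only with PXS-S2A, although an allosteric antibody need not block probe labelling even when intact.

Drop the heating for both antibodies. If sterility is the concern, use a low-protein-binding 0.22 µm filter, and if it is preservative, exchange the buffer. Confirm that the prepared AB0023 inhibits LOXL2 substrate turnover before starting the culture. With intact antibody, your assumptions predict softening in both inhibitor groups.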